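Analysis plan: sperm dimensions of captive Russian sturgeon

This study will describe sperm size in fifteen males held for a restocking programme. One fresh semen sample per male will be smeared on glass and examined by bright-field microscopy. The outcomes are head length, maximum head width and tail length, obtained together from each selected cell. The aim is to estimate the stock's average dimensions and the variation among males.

Slides will be stained with Spermac. Diff-Quik is excluded because it swells heads in this species even after fixation, and no schedule is known to combine an unswollen head with a clear tail. Plain eosin is excluded for similar reasons. Neither consistent handling nor additional cells would correct the resulting overestimate.

Preparation will consist of fixation in the kit reagent for 5 minutes, air-drying at 37 °C for 15 minutes, and 1 minute in each of A, B and C. A tap-water wash will follow every solution. Air-dried slides will be imaged at 1000×.

Because the procedure is not widely validated, initial slides will be reviewed against approximate expected sizes of 8 by 1.5 µm for heads and just over 50 µm for tails. Rounding, marked widening or much shorter tails will halt processing until staining has been reassessed.

About 30 cells per male will be measured, with head length including the acrosome and tail length including the midpiece. Cells bearing acrosomal filaments will be tabulated separately. We will report each male's mean and standard deviation, then summarize the male means.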